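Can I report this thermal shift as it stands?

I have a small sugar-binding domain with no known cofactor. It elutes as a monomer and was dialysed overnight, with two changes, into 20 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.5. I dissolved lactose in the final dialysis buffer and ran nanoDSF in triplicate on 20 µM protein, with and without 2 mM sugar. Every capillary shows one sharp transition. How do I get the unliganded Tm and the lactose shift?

Best answer: You can take both from the runs you already have.

A freshly purified protein can give a misleadingly high Tm when its surface histidines or carboxylates have collected stray metal, such as zinc, from reagents or equipment. This needs no known metal site, and a ligand stock can supply the metal too. In a buffer without a chelator, you would check by comparing untreated samples with ones whose protein, buffer and ligand had been treated with Chelex resin.

Your protein, however, was dialysed into 1 mM EDTA and melted in it, and your lactose is in the same buffer. Exchangeable metal is already sequestered. Even a 0.1 mol% impurity in 2 mM lactose would contribute only 2 µM metal, which the EDTA exceeds 500-fold. Resin treatment is unnecessary here, so go ahead with the normal analysis.

1. Confirm that the two sets share the same protein concentration and heating rate.
2. Plot the 350/330 nm fluorescence ratio against temperature, and check that the individual wavelengths support the same transition.
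3. Take each capillary's Tm from the peak or trough of the first derivative, using identical smoothing throughout.
4. Calculate the mean and standard deviation for each triplicate. The mean without sugar is your baseline.
5. Calculate the shift as mean Tm(with lactose) − mean Tm(alone).
6. Estimate its standard error as √(s₁²/3 + s₂²/3), where s₁ and s₂ are the two standard deviations.
7. Report both temperatures and the shift, together with the concentrations, ramp rate, pH and full buffer composition, including the EDTA.

A positive shift well beyond the replicate scatter supports lactose binding, although its size is not itself an affinity. Unless you have shown that unfolding is reversible, describe the temperatures as apparent Tm values.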